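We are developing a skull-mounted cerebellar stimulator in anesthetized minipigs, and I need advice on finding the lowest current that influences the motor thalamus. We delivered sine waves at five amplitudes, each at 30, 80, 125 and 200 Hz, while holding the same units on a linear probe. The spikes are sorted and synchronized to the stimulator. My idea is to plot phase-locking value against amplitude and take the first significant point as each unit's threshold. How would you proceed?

Your curve could stay flat, or even fall, while entrainment grows. Because the cerebellum is folded, extra current may bring in Purkinje cells that prefer the other half-cycle. Thalamic spikes can then gather on opposite sides of the phase circle, where their vectors cancel, and you would overestimate the threshold or find none.

First, view phase histograms for all combinations of unit, amplitude and frequency. Expectations here come largely from rats, so you need to see what pigs do.

Second, and most importantly, pair your usual |mean(exp(iθ))| with |mean(exp(2iθ))| in every condition. The second expression merges opposite clusters into one. Define threshold as the lowest current at which the greater of the two exceeds 4.2/√N for N spikes. That bar is conservative, which suits twenty tests per unit, but vary it and check it against scores from unrelated, nonharmonic cycle lengths.

Third, plot both scores against amplitude, treating significant responses as two-peaked when the doubled score wins.

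Finally, remember that artifact also grows with current and can carve two gaps in a histogram. Subtract a running cycle-averaged template and confirm that spike shapes hold steady throughout the cycle.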